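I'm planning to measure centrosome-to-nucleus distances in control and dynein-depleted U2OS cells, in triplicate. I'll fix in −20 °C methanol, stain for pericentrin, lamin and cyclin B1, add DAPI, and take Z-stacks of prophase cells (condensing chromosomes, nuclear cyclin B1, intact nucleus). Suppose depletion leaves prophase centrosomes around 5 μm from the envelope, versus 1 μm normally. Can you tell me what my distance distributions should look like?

Your comparison depends on picking equivalent cells in both conditions, so staging is worth considering. Dynein helps tear the nuclear envelope, and depletion could prolong prophase or let slightly later cells pass as intact. To create a 4 μm difference, though, staging errors would have to affect much of the depleted sample. That is unlikely, because chromosome condensation and cyclin B1 import do not depend on centrosome attachment, and the lamin rim together with nuclear enrichment of cyclin B1 brackets a short window. A modest shift in timing could broaden the distribution but should not produce the separation.

Methanol can also shrink and flatten cells, and axial resolution is poorer than lateral resolution. These effects matter for gaps near 1 μm, but they are roughly submicron to micron in scale and apply to both groups. They should not conceal a fivefold difference, provided your stacks include centrosomes lying well away from the nucleus.

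Expect the controls to form a fairly tight peak near 1 μm, bounded at zero with a short right tail. The depleted cells should be clearly shifted to around 5 μm and will probably be much more spread out, with some distant centrosomes and some overlap with controls. Uneven depletion could leave a second group near 1 μm, although the typical values alone cannot fix the widths or shapes. Measure the shortest 3D distance from each pericentrin focus to the lamin surface, and your three replicates should each show a shift of about 4 μm.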